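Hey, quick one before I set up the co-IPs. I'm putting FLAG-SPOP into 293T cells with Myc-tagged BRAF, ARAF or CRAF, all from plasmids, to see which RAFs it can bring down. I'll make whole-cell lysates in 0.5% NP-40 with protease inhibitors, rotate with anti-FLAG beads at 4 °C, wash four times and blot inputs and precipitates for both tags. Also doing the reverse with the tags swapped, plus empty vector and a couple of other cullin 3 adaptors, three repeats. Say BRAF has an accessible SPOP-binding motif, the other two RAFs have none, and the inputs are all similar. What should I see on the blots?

You should see Myc-BRAF in the FLAG-SPOP precipitate, with ARAF and CRAF absent or near background. SPOP's MATH domain recognises short linear motifs, and that binding should survive 0.5% NP-40 and four washes. With the tags swapped, FLAG-BRAF should bring down Myc-SPOP, while the other two RAFs should bring down little or none. Empty vector and the other adaptors should be essentially blank for the partner, with each bait visible in its own precipitate.

Could overexpression force the association? High levels can favour weak binding, but ARAF and CRAF are related proteins present at similar levels, and the other adaptors get the same treatment. General stickiness would not single out the one RAF with an accessible motif. You're also asking which RAFs SPOP can bring down, and this setup answers that directly. RAFs can heterodimerise, so a faint ARAF or CRAF band could come via endogenous BRAF, but that should be minor next to the plasmid-driven signal.

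So expect a clear, reciprocal SPOP–BRAF co-IP that is selective for BRAF, and go ahead as planned.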